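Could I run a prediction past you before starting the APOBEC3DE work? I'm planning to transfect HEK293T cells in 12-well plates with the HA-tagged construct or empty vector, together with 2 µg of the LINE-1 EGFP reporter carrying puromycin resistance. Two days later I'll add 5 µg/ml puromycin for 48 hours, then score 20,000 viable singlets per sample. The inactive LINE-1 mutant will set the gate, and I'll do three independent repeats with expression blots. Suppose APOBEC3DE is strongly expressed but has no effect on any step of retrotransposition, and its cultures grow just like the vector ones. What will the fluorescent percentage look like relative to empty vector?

The score is the fraction of surviving, reporter-bearing cells that have completed retrotransposition, so a difference requires a change in either the events or the surviving population.

Toxicity could preferentially remove heavily transfected cells, which are the likeliest to turn green. Halving the score would require substantial losses among those cells, however, and that is hard to reconcile with cultures growing just like the controls. Puromycin at 5 µg/ml should remove most untransfected cells within 48 hours, and any stragglers will dilute both groups equally.

Competition between plasmids is also worth sizing. Two micrograms of reporter is roughly 10¹¹ molecules for several hundred thousand cells, so supply is ample. Empty vector matches the DNA and promoter load, and making one extra protein should impose only a small burden, consistent with the unchanged growth.

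The fluorescent percentage should therefore be about the same as with empty vector, giving a ratio near 1, with both above the inactive mutant. If the baseline is roughly 2%, then 20,000 cells yield about 400 positives and a relative counting error near 5%. Variation between transfections will probably be larger, but no consistent reduction is expected.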